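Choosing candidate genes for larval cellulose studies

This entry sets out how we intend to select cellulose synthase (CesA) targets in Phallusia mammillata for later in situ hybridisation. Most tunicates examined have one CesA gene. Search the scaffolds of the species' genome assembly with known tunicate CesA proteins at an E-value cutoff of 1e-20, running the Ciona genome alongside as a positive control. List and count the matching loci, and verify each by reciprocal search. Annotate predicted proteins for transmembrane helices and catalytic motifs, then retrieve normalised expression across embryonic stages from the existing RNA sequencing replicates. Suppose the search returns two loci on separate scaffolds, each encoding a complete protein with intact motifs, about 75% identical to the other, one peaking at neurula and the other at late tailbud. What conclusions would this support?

Let's start with how one gene could appear twice. Tunicates can be highly heterozygous, and an assembler can place two alleles on separate scaffolds. The Ciona control shows that our search works, but it cannot exclude that problem in the Phallusia assembly. So we ask how different alleles would look. We would expect their proteins to differ by roughly a few percent, whereas ours differ at a quarter of their residues while retaining intact motifs. That is far beyond plausible allelic variation or sequencing error. A gene broken across scaffolds would give us complementary fragments, and we have two complete proteins.

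Next, could the expression difference come from reads being assigned to the wrong locus? At this divergence, most reads should map unambiguously, and cross-mapping would tend to make the profiles more alike. Distinct developmental peaks therefore add support for two separately regulated genes. Together with the reciprocal searches, they also make a contaminating sequence an unlikely explanation.

We can reasonably conclude that Phallusia mammillata has two CesA paralogues, unlike most tunicates examined, and that both encode plausibly functional enzymes with different expression timing. We have not yet shown that both make cellulose, that they have different roles, or when the duplication occurred. We should take both forward for in situ hybridisation, using probes against divergent regions or untranslated sequences, and sample both neurula and late tailbud stages to see whether they also differ in where they are expressed.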